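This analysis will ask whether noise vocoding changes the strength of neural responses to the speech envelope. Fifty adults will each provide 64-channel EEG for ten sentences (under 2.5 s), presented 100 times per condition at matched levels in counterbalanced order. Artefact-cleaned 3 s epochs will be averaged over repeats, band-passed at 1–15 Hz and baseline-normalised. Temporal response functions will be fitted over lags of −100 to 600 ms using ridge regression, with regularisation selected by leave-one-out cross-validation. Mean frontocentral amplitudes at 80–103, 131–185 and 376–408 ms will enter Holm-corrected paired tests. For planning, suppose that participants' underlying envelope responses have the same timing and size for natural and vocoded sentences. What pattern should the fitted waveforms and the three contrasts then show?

A fitted temporal response function depends on the stimulus envelope and the processing as well as the brain, so the question is whether any step treats the two conditions differently enough to create a contrast.

Vocoding removes fine structure, but it also slightly reshapes the envelope and adds fluctuations from the noise carrier. Because ridge regression shrinks weights according to the power in the predictor, different envelopes can yield different estimates of an identical response. That would require an appreciable mismatch in envelope scale or spectrum within 1–15 Hz. These slow modulations are what a vocoder is built to preserve, and the sentences and levels are matched, so any residual should be small when envelopes are extracted and scaled in the same way.

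Cross-validation could also choose different penalties, with the heavier one flattening and broadening the peaks. A consistent bias would need systematically different signal-to-noise ratios. Here the underlying responses are equal, repeat counts match, and counterbalancing distributes fatigue and electrode drift evenly, so penalty differences should mostly add scatter between participants.

Baseline normalisation could turn unequal background noise into unequal amplitudes, but nothing here predicts unequal baselines. Likewise, artefact cleaning may remove some signal and filtering may add side lobes, but both should affect the conditions alike and largely cancel in paired differences.

The fitted waveforms should therefore nearly overlap, with the same peak latencies and similar amplitudes, although both will be somewhat smoothed versions of the true response. The mean differences at 80–103, 131–185 and 376–408 ms should scatter around zero, and most likely none will be significant. Holm correction holds the chance of at least one false positive across the three prespecified windows to about 5% or less at the usual threshold.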